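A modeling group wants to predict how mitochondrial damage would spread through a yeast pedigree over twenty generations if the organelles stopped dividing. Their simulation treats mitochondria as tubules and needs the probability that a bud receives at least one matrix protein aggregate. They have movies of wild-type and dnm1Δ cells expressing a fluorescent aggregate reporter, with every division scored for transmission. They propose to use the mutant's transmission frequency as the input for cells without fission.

Transmission depends on mitochondrial shape, because nets concentrate aggregates. Write p(dnm1Δ) = p(wild type) + R − N, where R is extra transmission from lost remodeling and N is the reduction from nets formed by unopposed fusion. N can cancel or exceed R, reversing the pedigree forecast. Tubular dnm1Δ fzo1Δ cells remove N, so measure their transmission frequency and use that input, deleting DNM1 first. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual clustering. Both strains also lack fusion, so label the forecast as loss of remodeling.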